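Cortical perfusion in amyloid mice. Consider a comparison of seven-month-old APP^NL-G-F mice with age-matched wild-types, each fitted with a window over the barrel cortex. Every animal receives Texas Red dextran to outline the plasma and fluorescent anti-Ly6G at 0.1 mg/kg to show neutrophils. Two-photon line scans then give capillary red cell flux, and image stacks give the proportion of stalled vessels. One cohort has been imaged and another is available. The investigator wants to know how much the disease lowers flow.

Flow recorded after anti-Ly6G is flow in a treated animal. Even this non-depleting dose can raise perfusion in amyloid mice, probably by weakening the adhesion of neutrophils that plug capillaries. Wild-types have few plugs to release, so identical injections can narrow the gap between genotypes. The low-dose evidence is limited and laboratories disagree, so build a check into the next cohort.

1. Record resting flow before any antibody, and report the deficit from these readings.
2. Count stalls as motionless shadows in the labelled plasma.
3. Inject anti-Ly6G last to identify the cells, accepting that later stall counts and durations may be low.
4. Follow the same vessels through the usual imaging period in both genotypes, alongside vehicle or isotype controls, and test the genotype-by-treatment interaction.

For the earlier cohort, estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a). Here d is its observed fractional deficit, and a and w are the drift-corrected fractional rises in age-matched model and wild-type mice. Propagate the errors, and compare the estimate with the deficit from step 1.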